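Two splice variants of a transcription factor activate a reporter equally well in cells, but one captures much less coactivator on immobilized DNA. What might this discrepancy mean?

Most likely, the reporter is saturated, so even weak coactivator recruitment gives full activity. Titrate both variants down at matched protein levels and see whether they separate.

If they remain equal, consider these explanations:

- The weaker variant may occupy the DNA poorly in vitro, perhaps because less of the prep is active. Normalize coactivator recovery to factor still bound after washing.
- Its interaction may dissociate during washing, or need a modification or partner present in cells. Try gentler washes and protein made in mammalian cells.
- It may be overloaded. Excess factor sometimes lowers coactivator recovery even below DNA capacity, and variants can peak at different inputs. Titrate each down and up through the whole pulldown, blotting for a known shared coactivator, then compare them at their own optima.
- It may activate through another coactivator. Knock down the one you measured, which should affect the strong binder more, and compare pulldowns by mass spectrometry.

Check a few endogenous targets by RT-qPCR too, because plasmid reporters can hide differences that matter in chromatin.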